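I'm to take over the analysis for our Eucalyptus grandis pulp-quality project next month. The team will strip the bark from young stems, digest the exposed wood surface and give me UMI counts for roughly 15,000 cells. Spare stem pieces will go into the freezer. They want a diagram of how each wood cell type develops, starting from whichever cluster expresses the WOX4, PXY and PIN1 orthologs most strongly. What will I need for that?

What catches my eye is that three markers will set every arrow, in a tissue full of rays. In poplar, a cluster chosen that way may be ray parenchyma, sending the ray lineage backward. Labs disagree about that and it isn't settled for eucalyptus, so I'll check our cells.

The most useful step needs only the counts. I'll score the proposed origin against the other clusters for photosynthesis genes, meristem-initiation genes and ANT. If photosynthesis alone is high, I'll call it putative ray and won't start there. If meristem genes are high and photosynthesis is low, it stays a candidate, with or without ANT. Anything else means subclustering, and no arrows until I have references that include cambium.

The frozen stems let me build references as well.

1. I'll cut 16-micrometer cryosections and dehydrate them in 99.5% ethanol. I'll laser-dissect fibers from transverse sections, and pitted vessels and central rays from tangential ones, taking one type per slide within 30 minutes.
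2. I need three replicates per type, each about 1.6 square millimeters, for mRNA amplification and sequencing. Rays take roughly six times longer, so I'll book the microscope accordingly.
3. I'll compute the Pearson correlation of every cell's UMI counts with each reference's mean TPM.
4. I'll count genes upregulated both in a cluster versus all other cells and in a reference versus the other two, requiring adjusted P below 0.05, at least twofold enrichment and reference mean TPM above 4. A cluster gets a name when counts and correlations agree.
5. I'll look for photosynthesis genes in rays, the most abundant expansin in vessels, and secondary-wall genes, especially monolignol genes, in fibers. Moderate monolignol expression is compatible with rays.
6. I'll seek separate ray and fusiform origins at the meristem-initiation peaks, with cellulose and hemicellulose genes climbing toward vessels and fibers.

Then I'll compare that order with expression in serial sections and draw proposed arrows where the two agree.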